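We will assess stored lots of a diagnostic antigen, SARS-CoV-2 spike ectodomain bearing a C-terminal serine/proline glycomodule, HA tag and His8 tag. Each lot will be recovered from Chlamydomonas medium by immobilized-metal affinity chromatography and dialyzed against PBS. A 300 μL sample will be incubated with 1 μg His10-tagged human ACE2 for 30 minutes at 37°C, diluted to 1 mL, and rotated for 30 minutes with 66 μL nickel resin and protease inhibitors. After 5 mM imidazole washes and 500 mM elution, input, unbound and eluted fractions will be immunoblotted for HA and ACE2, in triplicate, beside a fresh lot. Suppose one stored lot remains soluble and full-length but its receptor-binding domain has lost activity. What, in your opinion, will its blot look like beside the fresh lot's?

Let's imagine that we have passed an inactive lot although every planned check looked fine. The input showed full-length spike, ACE2 appeared in the eluate, and the fresh lot pulled down well. None of those observations tells us what held the spike on the resin.

We intend nickel to capture His10-ACE2, and ACE2 to capture spike. But the spike has its own His8 tag, and we purified it by that very interaction. The tag needs no folded receptor-binding domain, and 5 mM imidazole is far too weak to wash it off. Could ACE2 occupy all the sites? At typical capacities, 66 μL of resin holds roughly hundreds of micrograms or more, so 1 μg leaves nearly all of it free. Direct capture should dominate, and because the stored lot remains soluble and full-length, it should be captured as well as the fresh one.

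We should therefore expect the two blots to look essentially the same, with similar HA input, little HA in the unbound fraction, and strong HA and ACE2 bands in the eluate. The inactive lot would falsely pass. We can confirm this by omitting ACE2, which should leave spike recovery almost unchanged. To measure activity, we should capture through something the spike lacks, using ACE2-Fc on protein A or biotinylated ACE2 on streptavidin, with receptor-free beads as a control. Fresh spike should then be retained, while the inactive lot stays in the unbound fraction.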